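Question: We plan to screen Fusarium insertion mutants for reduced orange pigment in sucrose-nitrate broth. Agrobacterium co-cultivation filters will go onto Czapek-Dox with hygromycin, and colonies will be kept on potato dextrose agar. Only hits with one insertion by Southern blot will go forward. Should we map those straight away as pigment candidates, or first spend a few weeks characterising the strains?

Best answer: Most people would worry about multiple insertions, but your blot covers that.

I'd look instead at the step where a crowded sample is supposed to go without something. A system often brings its own stock of what you left out, which makes adding it seem unimportant. Human UDP-glucose dehydrogenase made in E. coli, for instance, acts inhibited before anyone adds inhibitor, because it arrives holding a bacterial mimic of one.

Your Czapek-Dox contains no amino acids or vitamins, but the filters bring untransformed hyphae and bacteria, which may release them. Rich agar would then preserve any dependent mutant until it starved in your broth. You could end up presenting a nutritional gene as a pigment regulator.

So characterise first. Although the feeding explanation hasn't been tested, this selection can yield strains that cannot grow on Czapek-Dox alone. Nearly all of those will score as low producers, so even rare ones accumulate among hits.

Single-spore every hit on rich medium and check that no bacteria remain. Wash the spores and spot equal numbers on rich agar, antibiotic-free Czapek-Dox and your screening medium, keeping strains apart and including the parent. Score diameter and density after a week. Give strains that thrive only on rich agar amino acids, vitamins or nucleobases, pooled and then singly, and see whether pigment returns with growth.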